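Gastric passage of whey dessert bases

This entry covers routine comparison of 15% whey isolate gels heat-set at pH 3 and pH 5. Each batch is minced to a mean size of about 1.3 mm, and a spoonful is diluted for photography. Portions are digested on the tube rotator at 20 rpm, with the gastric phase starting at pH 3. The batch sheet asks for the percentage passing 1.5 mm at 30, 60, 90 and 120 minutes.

1. Record the photographic prediction, but don't enter it as the result. The pH 5 base passes completely, yet the equally fine-looking pH 3 base leaves about a fifth of its nitrogen behind at 30–90 minutes.
2. Assay fresh mince for nitrogen, and run a blank of enzyme and fluids. These give the starting amount and the background.
3. Sieve duplicate digests at all four times. Never drop the early ones, because the mismatch is gone by 120 minutes.
4. Rinse each with an identical small amount of water, so that washing doesn't vary between samples.
5. Weigh filtrate aliquots promptly for nitrogen analysis, since evaporation raises the result slightly.
6. Subtract the blank from total filtrate nitrogen, divide by the portion's starting nitrogen and multiply by 100.
7. If passage falls short, try photographing undisturbed digesta in its own fluid, counting each clump as one object. Clumping is only a possible cause and these pictures aren't proven to predict better, so check them against the sieve.
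8. Wherever prediction and measurement differ, enter the sieve figure with the rotator speed and starting pH.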